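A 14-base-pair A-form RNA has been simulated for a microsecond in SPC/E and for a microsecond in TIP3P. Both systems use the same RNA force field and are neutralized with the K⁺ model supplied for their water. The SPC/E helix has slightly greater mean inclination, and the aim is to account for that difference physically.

Inclination responds to hydration and to cations that screen backbone repulsion. Binding depends on ion parameters as well as concentration, and the SPC/E version of K⁺ gathers more at phosphates and in the major groove.

Write inclination as I(w,p), for water w and ion set p, with S for SPC/E and T for TIP3P. The observed gap is D = I(S,S) − I(T,T). Both arguments change, so no analysis of these two runs can apportion D.

Adding and subtracting I(S,T) isolates an ion term, a = I(S,S) − I(S,T). Doing the same with I(T,S) gives another, b = I(T,S) − I(T,T). The average ion effect is therefore (a + b)/2, leaving D − (a + b)/2 for water. If a and b differ beyond replicate noise, water and ions interact.

So simulate the two crossed systems with matching boxes and ion numbers, omitting two pairs per end from the averages. Count K⁺ within about 3.5 Å of RNA to confirm that binding also follows p. Expect ions to explain half or more, although evidence is limited and your own swaps must decide.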